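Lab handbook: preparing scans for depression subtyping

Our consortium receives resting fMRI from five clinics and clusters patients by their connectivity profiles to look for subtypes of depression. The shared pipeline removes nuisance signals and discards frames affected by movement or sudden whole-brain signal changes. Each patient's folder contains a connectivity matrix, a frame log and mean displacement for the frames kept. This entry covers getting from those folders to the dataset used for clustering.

1. Extract the discarded frame count and retained proportion alongside mean displacement. The mean ignores what was thrown away, so screening on it alone could let heavily scrubbed patients emerge as a false subtype.

2. Correlate all three with each connection, one clinic at a time, because pooling mixes quality effects with scanner differences.

3. Permute each measure among patients to show what chance produces. Our target is over 95% overlap in area between observed and permuted densities on every measure.

4. On any failure, review denoising and individual scans, since either may be responsible. Remove corrupted or irreparably misnormalised images, and patients more than three interquartile ranges below the lower retention quartile or above the upper motion quartile.

5. Recalculate. If needed, drop the lowest-retention patients individually, stopping when everything passes. Needing many exclusions signals that the pipeline should change.

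6. Lock the dataset and log initial and final overlaps before clustering, so attractive subtypes cannot steer exclusions. The target is only a convention, so compare retention across the resulting clusters too.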